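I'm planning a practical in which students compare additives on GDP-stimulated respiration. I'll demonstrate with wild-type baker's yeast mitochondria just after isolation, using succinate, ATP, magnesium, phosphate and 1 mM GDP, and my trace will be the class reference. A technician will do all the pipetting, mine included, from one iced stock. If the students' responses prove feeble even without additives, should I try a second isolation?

Best answer. Inexperienced hands would be the usual suspect, but one person pipettes throughout. Notice, though, that your benchmark is the earliest use of the material. Where an initial response is unrepeatable, normal later results look like failures, and starting afresh just repeats the disappointment.

Your demonstration may show about 2.3-fold stimulation, leaving the students about 1.25-fold for hours. You could discard a sound stock, and they could mistake every additive for an inhibitor.

Try 1 mM ADP after GDP before isolating again. On the normal plateau, respiration should reach about twice baseline. Present your first trace separately, since rotating the class's order cannot cancel it. After 15–30 minutes, have students repeat vehicle traces until two consecutive increments agree within normal repeatability. They can then compare additives against interleaved vehicle traces in balanced order, finishing with one more vehicle check.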